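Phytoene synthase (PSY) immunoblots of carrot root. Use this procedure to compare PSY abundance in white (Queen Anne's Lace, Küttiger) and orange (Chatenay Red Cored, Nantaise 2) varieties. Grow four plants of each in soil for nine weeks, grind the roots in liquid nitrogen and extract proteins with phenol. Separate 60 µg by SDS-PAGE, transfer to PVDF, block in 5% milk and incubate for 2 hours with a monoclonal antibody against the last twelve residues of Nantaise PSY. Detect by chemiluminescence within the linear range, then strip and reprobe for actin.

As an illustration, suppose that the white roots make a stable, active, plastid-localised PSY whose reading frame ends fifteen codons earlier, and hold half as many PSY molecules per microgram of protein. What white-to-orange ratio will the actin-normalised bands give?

A monoclonal antibody recognises one epitope, so band intensity reflects abundance only if every variety's PSY carries that epitope. Sequence differences elsewhere would matter little on a denaturing blot. Here, however, ending fifteen codons early removes all twelve target residues, leaving the antibody nothing to bind.

The white-to-orange ratio will therefore be essentially zero, although the true ratio is 0.5. Actin will look normal and cannot correct for lost recognition, so the white roots will wrongly appear to lack PSY. Sequence the coding region in each variety and reprobe with an antibody against a shared internal epitope. This should reveal a band roughly 1.7 kDa smaller at half the orange intensity.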